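Turbidity assays compare bacteria-bursting enzymes by how they clear a cloudy suspension. A weakened variant may do little for an hour and then clear it rapidly, possibly because wall damage must build up. A run sized for the normal enzyme calls it inactive.

Mouse marrow cultures are commonly harvested for immune cells called dendritic cells after a week. One kind of progenitor peaks only in the third week, probably because it passes through extra stages, and so seems barren. Both methods let a quick performer decide how long a slow one gets.

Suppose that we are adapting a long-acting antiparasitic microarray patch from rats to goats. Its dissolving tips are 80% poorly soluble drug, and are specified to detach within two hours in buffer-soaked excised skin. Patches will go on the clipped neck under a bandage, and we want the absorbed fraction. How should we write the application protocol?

Rats and soaked skin are our quick performers, and removal is our harvest. Unlike a reading, however, removal ends the process, because attached tips leave with the backing. A workable patch could appear useless, and each duration needs its own group.

In living minipigs, such tips can take days to dissolve, and one day's wear can leave almost no depot. In goats this is only a suspicion, to be settled in live goats.

1. Pilot the final patch and bandage for 24 hours, 48 hours and a longer period.
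2. Inspect removed tips, and assay patches, bandages and skin wipes.
3. Follow plasma beyond removal, and calculate absorption against intravenous data. Load minus residue is only an upper bound.
4. Adopt the shortest tolerated wear that gives vanished tips, a plateau in residue and lasting exposure.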